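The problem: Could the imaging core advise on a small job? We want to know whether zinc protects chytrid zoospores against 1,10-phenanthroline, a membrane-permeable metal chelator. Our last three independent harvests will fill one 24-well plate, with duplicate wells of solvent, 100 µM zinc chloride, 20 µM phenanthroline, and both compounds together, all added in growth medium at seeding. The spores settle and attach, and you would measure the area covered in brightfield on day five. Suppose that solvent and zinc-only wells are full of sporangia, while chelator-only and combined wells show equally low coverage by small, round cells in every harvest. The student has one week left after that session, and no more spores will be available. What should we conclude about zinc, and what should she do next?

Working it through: What I would actually record is covered area on day five. To contribute much area, a spore must survive, attach and grow into a sporangium, perhaps releasing another generation. Failure at any stage gives a low number, so equal coverage need not mean equal fates.

Could the cultures simply be poor, or the zinc dose toxic? The full solvent and zinc-only wells exclude both, and agreement across three harvests makes a stray pipetting error unlikely. Was there too little zinc? It is in fivefold excess and binds phenanthroline strongly, although the medium will take up some. The complex could itself be harmful, but either way I can say this dose did not restore growth.

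Can I go further and say it gave no protection? The remaining cells are small and round. As I understand chytrids, that describes a living encysted spore that has stalled, and it also describes one that died soon after settling. Brightfield area cannot separate them. The chelator might kill, while added zinc keeps cells alive but arrested, and I would get exactly these images. Both groups might equally be dead, or both arrested. I have no strong basis for choosing.

A membrane dye would tell me about integrity, but renewed growth would answer more directly. She has no new spores, yet the treated ones are attached, so the medium can be exchanged. Commonly cultured chytrids complete a cycle in several days, which should fit her remaining week. Fixing or discarding this plate would throw that chance away.

Recovery only after the combined treatment would show that zinc preserved viability. Similar recovery in both would indicate reversible arrest with no evident benefit from zinc. No recovery would mean no detectable protection after five days of exposure, without proving death.

My advice is to report that zinc did not restore growth, leaving survival open. Straight after imaging, she should gently wash the chelator-only and combined wells into fresh, drug-free medium, then follow the same marked fields through the week, counting how many retained cells become sporangia in each harvest.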